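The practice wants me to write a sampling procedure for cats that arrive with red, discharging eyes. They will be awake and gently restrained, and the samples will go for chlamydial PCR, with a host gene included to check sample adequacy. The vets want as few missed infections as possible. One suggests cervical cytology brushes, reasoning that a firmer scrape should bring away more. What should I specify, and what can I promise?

I cannot accept firmness as the argument. In anaesthetised cats with healthy eyes, there is a small, soft flocked swab, the Copan FLOQSwab, that averages five to six times more host DNA than a cervical brush. My patients are awake and inflamed, though, and that lead may not survive either difference. Host DNA is also a separate matter from finding an organism. Flocked swabs do pick up chlamydial infection in cats with conjunctivitis, but whether they find more cases than brushes remains an open question.

The swab is still my starting choice, and it is said to be easier to use and more comfortable. These are my steps.

1. I will specify a small FLOQSwab, rolled along the lower conjunctiva with a set number of strokes and a set contact time.
2. Samples will be kept dry at −20 °C and extracted into 50 µL with the Maxwell 16 Buccal Swab LEV kit. Each will be tested for chlamydial DNA and albumin, and a negative with failed albumin will be reported as inadequate.
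3. With consent, I will check yield in 8 to 10 healthy, awake cats, randomly giving one eye the swab and the other the brush under matched conditions. I will also note how they tolerate each.
4. I will compare albumin Ct within each cat, because the roughly seven-cycle range between animals would swamp the comparison. This can show a difference of about 2.5 cycles, while a subtle one will escape it.
5. To address missed infections, I will need a separate, larger comparison in affected cats. I will randomise devices between eyes in cats with disease on both sides, and count those positive by only one device.

If the brush clearly yields more and the cats accept it, I will reconsider. For now, I am writing the flocked swab into the procedure and making no promise of higher sensitivity.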